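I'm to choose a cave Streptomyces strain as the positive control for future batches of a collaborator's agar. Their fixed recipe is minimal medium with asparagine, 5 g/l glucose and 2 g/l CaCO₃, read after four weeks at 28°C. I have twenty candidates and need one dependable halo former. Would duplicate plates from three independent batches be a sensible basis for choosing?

I'd be judging organisms from a lean habitat in one well-supplied condition, and such tests can hide abilities that emerge under scarcity. Indeed, glucose suppresses clearing by many cave Streptomyces on minimal agar, for reasons unknown. Several of my candidates may well be affected.

That misleads me only if I take a missing halo to mean that a strain can't dissolve carbonate anywhere. My control has to work on this exact recipe. A strain that clears only without sugar is as unsuitable as one that never clears, so distinguishing them couldn't change my choice.

I'll run the duplicates across three batches as proposed, and choose the strain with the most consistently readable halo.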